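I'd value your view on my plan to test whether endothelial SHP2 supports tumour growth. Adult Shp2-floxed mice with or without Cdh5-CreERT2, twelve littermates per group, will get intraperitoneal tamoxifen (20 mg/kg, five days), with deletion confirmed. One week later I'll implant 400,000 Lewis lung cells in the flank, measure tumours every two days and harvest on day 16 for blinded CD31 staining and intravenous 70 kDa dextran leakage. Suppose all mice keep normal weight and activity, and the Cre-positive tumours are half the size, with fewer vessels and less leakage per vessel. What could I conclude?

If your conclusion proved wrong despite confirmed deletion and healthy mice, I would look first at Cre itself. Both groups receive tamoxifen, but only one has activated CreERT2, which can damage DNA and restrain endothelial proliferation without affecting body weight. To explain your result, though, that injury would have to persist well enough to halve tumour growth. Your dose is low, adult endothelium is mostly quiescent during treatment, and most tumour angiogenesis will occur well over a week after dosing, when nuclear Cre has waned. A small contribution is possible, but an effect this large is unlikely. Tamoxifen-treated Cdh5-CreERT2 mice without floxed alleles would test it directly.

The leakage reading is more vulnerable. CD31 marks vessels whether or not they carry blood, so poorly perfused vessels could appear tighter simply because less dextran reaches them. Tumour size also affects hypoxia and interstitial pressure. These effects could plausibly account for a moderate fall in leakage per vessel, although they would not undermine the growth result. Normalising to perfused vessels, marked by intravenous lectin, and comparing some size-matched tumours would help separate them.

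You could reasonably conclude that endothelial SHP2 supports Lewis lung tumour growth and vascularisation in adult mice. The reduced leakage is consistent with a tighter vascular barrier, but I would want the perfusion data before claiming vessel normalisation. The experiment would not establish that vessel loss alone causes the slower growth, since SHP2 could also affect endothelial signals to tumour and immune cells.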